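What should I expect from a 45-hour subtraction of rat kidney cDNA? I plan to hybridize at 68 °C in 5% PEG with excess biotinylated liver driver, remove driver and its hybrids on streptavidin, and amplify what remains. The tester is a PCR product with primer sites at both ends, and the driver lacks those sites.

Best answer: Expect an amplifiable pool enriched for kidney transcripts.

Such a long incubation invites the question of whether more effort could mean less product. In bacterial mating, for instance, surplus donors can kill the recipients they were meant to edit.

Suppression subtractive hybridization has such a trap. Its amplifiable molecules must form in a second hybridization, from leftover single strands bearing different adapters. A first step beyond roughly 18 hours can deplete these enough to leave no library, unless PEG is then raised from 5% to about 15%.

That failure needs a product that depends on further annealing. Each of your tester strands already has both primer sites, so it amplifies whether or not it finds a partner. Keep your 45 hours and your buffer, remove the biotinylated material, and run the PCR as planned.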